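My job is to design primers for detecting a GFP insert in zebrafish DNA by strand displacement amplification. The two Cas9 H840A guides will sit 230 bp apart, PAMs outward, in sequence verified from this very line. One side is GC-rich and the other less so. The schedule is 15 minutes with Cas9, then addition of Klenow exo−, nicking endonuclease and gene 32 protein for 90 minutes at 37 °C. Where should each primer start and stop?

I'd normally worry about polymorphisms under the guides, but the sequence comes from our own line.

Following the reaction forward, I see a step that puts proteins onto the DNA and none that takes them off. A copying enzyme may simply stop when it meets one. If so, the template for round two is shorter than the one on my screen, and I mustn't give a primer credit for bases that template lacks.

Which bases would those be? Klenow leaves the left flap, crosses the interval and probably stalls against the right-hand Cas9. The right primer's flap segment then has no partner on the new strand. Only its 3′ overhang does, and gene 32 protein will be working against that duplex. The reverse direction is no different. Trusting the overall Tm, I could end up with linear copying and label transgenic fish as wild type.

So each overhang has to clear 50 °C as if it were a separate oligo. I couldn't have derived that number, which is just what works with this mixture. I'll start with the nicking-site tail, complement protospacer positions 16 to 1, finishing farthest from the PAM, and spend little effort on that segment's Tm. Then I'll keep going into the flanking duplex, running the nearest-neighbor calculation on the added bases only. The GC-rich side may need about 15 and the other nearer 25. Each primer stops once its overhang is above the threshold.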